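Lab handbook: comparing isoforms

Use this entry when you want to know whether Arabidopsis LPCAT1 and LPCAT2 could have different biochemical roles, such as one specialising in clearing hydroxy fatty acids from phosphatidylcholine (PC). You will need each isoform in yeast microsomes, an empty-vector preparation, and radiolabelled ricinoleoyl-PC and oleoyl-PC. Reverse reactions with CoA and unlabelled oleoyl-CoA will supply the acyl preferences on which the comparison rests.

1. Keep both extraction phases. With LPCAT2 in yeast microsomes, nearly all released ricinoleate becomes free acid despite the trap, and other plant LPCATs appear to behave alike.
2. Count chloroform-phase free acids after thin-layer chromatography, and acyl-CoA from the washed aqueous phase and protein. Acyl-CoA alone makes LPCAT2's preferred group look barely used.
3. Add the two for each acyl group and subtract the empty-vector sum, which represents background release.
4. Compare the isoforms by their ricinoleate-to-oleate ratios from these totals, so that proposed roles reflect everything released.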